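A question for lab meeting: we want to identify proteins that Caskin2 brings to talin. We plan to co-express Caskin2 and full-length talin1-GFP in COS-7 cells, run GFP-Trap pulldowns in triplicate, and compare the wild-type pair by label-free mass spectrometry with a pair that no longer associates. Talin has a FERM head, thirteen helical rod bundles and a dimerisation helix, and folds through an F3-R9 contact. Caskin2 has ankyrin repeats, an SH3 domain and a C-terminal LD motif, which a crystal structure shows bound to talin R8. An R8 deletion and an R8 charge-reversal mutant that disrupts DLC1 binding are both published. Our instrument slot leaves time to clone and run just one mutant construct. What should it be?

The readout is whatever disappears from a talin1-GFP pulldown when Caskin2 stops binding. For that loss to mean that Caskin2 brought the protein, everything else about the bait has to stay the same.

The published R8 mutants are tempting because they already exist, but they were designed to ask what R8 does. Using one here assumes that the altered surface serves only Caskin2, and the charge reversal is known to disrupt DLC1 binding. Other LD-type ligands, such as paxillin, can use that surface too. They could drop out of the mutant pulldown and look exactly like Caskin2 passengers. Deleting R8 is broader still, since it removes a bundle inserted into R7 and could disturb neighbouring actin binding.

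There is also no guarantee that either would separate the pair. A crystal structure shows that R8 can bind the motif, but full-length talin offers twelve other bundles, some of which accept similar helices. Removing the motif from Caskin2 should eliminate all such contacts at once.

That mutation has its own possible costs. Misfolding seems unlikely, because the short terminal motif lies far from the ankyrin repeats and SH3 domain. Talin autoinhibition could limit recovery, but the bait is identical in both arms, so it does not justify spending the construct on an activating mutation. Endogenous Caskin2 should be greatly outnumbered by the expressed protein. Ligands that compete with Caskin2 for R8 may rise in the mutant arm, which is the opposite direction from the hits we want.

I would clone Caskin2 lacking its C-terminal LD motif and run it against wild-type Caskin2, with unchanged talin1-GFP in both arms. Before using the slot, I would blot one small pulldown to confirm that the mutant is expressed comparably and no longer comes down. I am confident that this is the right partner to mutate, and fairly confident that the deletion will be enough to abolish association.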